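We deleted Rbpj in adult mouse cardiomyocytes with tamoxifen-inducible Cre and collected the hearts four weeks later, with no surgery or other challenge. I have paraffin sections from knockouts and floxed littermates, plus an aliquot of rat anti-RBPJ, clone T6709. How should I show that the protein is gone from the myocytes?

Order a total-RBPJ antibody, such as Cell Signaling's rabbit monoclonal D10A4. In sections, T6709 appears to track Notch activation, so unstressed adult heart is nearly blank although it contains RBPJ. Your controls would resemble your knockouts, and you cannot count on amplification to separate them. With D10A4, look for stained myocyte nuclei in controls and their loss in knockouts, where neighboring non-myocytes should stay positive. Experience with these clones varies between labs, so check by running both on adjacent sections of one control heart before staining the rest.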